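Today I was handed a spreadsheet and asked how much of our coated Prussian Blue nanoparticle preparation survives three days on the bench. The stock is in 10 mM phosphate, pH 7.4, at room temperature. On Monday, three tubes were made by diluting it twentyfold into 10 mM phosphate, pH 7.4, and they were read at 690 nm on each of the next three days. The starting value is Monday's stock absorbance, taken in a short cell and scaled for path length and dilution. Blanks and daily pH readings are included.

Can that starting value stand for 100%? I would distrust it if the particles had gone from water into neutral buffer. That transfer reversibly moves the Prussian Blue band toward the blue and takes around a fifth off its height in seconds, without destroying anything. A reference in water then exaggerates the loss, and only a prompt reading in the buffer will do.

But this stock was already in 10 mM phosphate at pH 7.4, and it went into the same thing. The particles met no change of medium or pH, so there is no step to allow for. The scaled stock reading is a sound reference, and I can use the spreadsheet as it stands.

I will subtract the matching blanks and calculate 100 × A(day n) / A(start) for each tube, then give the mean and spread for each day. As usual, I will look over the pH column for drift. My summary will say that absorbance stands in for intact material, and that the percentages are relative to what the stock contained on Monday.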